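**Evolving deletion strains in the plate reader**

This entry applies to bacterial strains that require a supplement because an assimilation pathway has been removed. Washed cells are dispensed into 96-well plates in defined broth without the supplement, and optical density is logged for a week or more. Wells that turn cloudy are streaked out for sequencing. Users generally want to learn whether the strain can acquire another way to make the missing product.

Include substrate concentrations far above the normal recipe in your first run.

1. Build a gradient across the columns, from standard to the wild type's tolerated maximum, because a makeshift pathway may need severalfold more substrate to support growth.
2. Inoculate one row with wild type to reveal toxicity.
3. If traces stay flat, raise substrate where possible before adding wells, since extra wells of inadequate broth will also starve the mutants.
4. Quote the tested range with every negative result, because useful levels must be established for each system.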